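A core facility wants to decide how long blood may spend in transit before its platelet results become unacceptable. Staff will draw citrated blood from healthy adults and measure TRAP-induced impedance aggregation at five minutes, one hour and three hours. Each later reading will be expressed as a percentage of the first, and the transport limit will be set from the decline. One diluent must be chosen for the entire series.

Let S be the response in plain saline at 30 minutes. Saline with 3 mM CaCl₂ then gives roughly 1.1S. At five minutes, plain saline already gives S, but calcium gives only about 70% of its rested response: 0.7 × 1.1S ≈ 0.8S.

Retention equals 100 × later response ÷ first response. Calcium, the obvious supplement for citrate, thus shrinks the denominator and inflates retention about 1.4-fold relative to a rested baseline, hiding deterioration. Use plain 154 mM NaCl throughout, and apply the limit only to that diluent. These factors are tentative, so check both diluents on split samples at five and 30 minutes.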